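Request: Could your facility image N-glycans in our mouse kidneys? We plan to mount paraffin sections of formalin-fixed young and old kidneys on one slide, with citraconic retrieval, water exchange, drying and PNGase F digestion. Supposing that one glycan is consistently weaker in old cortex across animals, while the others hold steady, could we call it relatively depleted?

Reply: Batch effects needn't trouble you, with both ages on one slide. I did pause over the handling, since steps before a digestion can remove either its target or the conditions it needs. Plant nodules cut frozen can give no glycans, probably through washout or poor access, and a water exchange removes acid that PNGase H+ requires. But your tissue is fixed, and PNGase F works near neutral pH. This is its established preparation, so yes, you could.

For plant samples with PNGase H+, we would fix, embed and dry directly after acidic retrieval, checking a pilot because labs' results vary. For your kidneys, keep the water exchange and go ahead.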